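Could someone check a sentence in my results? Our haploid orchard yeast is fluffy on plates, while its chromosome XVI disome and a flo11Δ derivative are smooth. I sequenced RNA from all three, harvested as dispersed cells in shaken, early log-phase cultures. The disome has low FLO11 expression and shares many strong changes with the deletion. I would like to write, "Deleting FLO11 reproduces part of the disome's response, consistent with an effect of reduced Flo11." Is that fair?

Deleting FLO11 can alter many genes, including its own upstream regulators, while losing colony structure can alter very few. That causes trouble when RNA comes from colonies and overlap with flo11Δ is credited to smoothness. A disome that represses FLO11 may match the deletion for reasons unrelated to shape, and separating the two takes a smooth mutant that preserves FLO11 expression, such as cis3Δ.

Your RNA came from dispersed cells in liquid. None of the samples, including the parent, had colony structure to lose, so you need no morphology control. The direct comparison is appropriate, and your sentence is fair.

Support it in the ordinary way. Normalize without chromosome XVI, calculate log2 fold changes against the parent, and subtract one from the disome's values for that chromosome. Plot the disome against the deletion and show how closely the strongest responders agree in direction and size.

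Keep the words "consistent with," since similarity does not establish cause. Restoring FLO11 expression in the disome would help if you later want a stronger claim.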